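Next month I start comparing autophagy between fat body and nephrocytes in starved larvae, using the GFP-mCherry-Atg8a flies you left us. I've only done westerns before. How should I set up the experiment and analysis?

I'd image both tissues from the same larvae, but score them differently. In fat body, autophagosomes appear green plus red, while autolysosomes are red only because acid quenches GFP. Nephrocytes seem to degrade the reporter too fast for clear puncta or dependable mCherry, so read dimmer GFP as more autophagy.

1. Check that your driver expresses in both tissues, and practise dissecting for a week.
2. Collect eggs for four hours and raise uncrowded larvae at 25°C. Use feeding third instars at about 80 to 90 hours, before developmental autophagy begins.
3. Starve half on 20% sucrose for four hours, keeping siblings on yeasted food. Aim for eight to ten larvae per condition in each of three independent crosses.
4. Dissect in PBS and image immediately. If you need to batch samples, fix for 20 minutes in 4% formaldehyde, but check against live tissue because fixation can restore quenched GFP.
5. Use a 63x confocal objective with sequential channels and constant, unsaturated settings for each tissue.
6. In Fiji, score five to ten cells per tissue, blinded. Measure puncta area per cytoplasmic area and the red-only fraction in fat body, and background-subtracted whole-cell GFP in nephrocytes.
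7. Average per larva and test starved against fed within each tissue, with cross as a random effect. Effect sizes aren't comparable between these readouts.

Nephrocyte dimming may not hold in every setup, so first check that Tor RNAi lowers GFP and Atg5 RNAi raises it. Include Atg1 RNAi to confirm both responses depend on autophagy, and plain GFP, since starvation also reduces synthesis. A fat body western for Atg8a and Ref(2)P makes a good cross-check.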